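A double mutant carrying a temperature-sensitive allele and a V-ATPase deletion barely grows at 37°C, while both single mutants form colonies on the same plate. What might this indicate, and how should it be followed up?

This suggests a synthetic sick interaction, in which cells can tolerate a weakened protein or loss of the V-ATPase, but not both. It need not mean a shared pathway, because V-ATPase loss disturbs cytosolic pH, calcium and metal handling, trafficking and the cell wall. Also, since the temperature-sensitive single grows, these conditions are at most semipermissive for it.

I would follow up in this order:

1. Check whether that single should have died. If so, compare plain YPD with your test medium at a verified 37°C. YEPD buffered to pH 5, often used for vma strains, lets glc7-12 and rsp5-1 grow at 37°C while their vma doubles barely grow. Other alleles need testing, though osmotic support rescues many. Such rescue is useful, because a dead single would hide the interaction.
2. Establish that the defect exceeds the two single defects combined. Spot tenfold dilutions of all four genotypes from log-phase cultures at OD600 0.5, and incubate at 25, 30, 34 and 37°C for two to four days. Then measure growth rates. Singles growing at 70% and 50% of wild type predict a double at 35% with no interaction.
3. Confirm that the two mutations are responsible. Test at least three independent spores, germinated at 25°C on pH 5 medium, and add back each gene on a low-copy plasmid. Each should restore growth to that of the remaining single mutant.
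4. Test whether acidification is what matters. Delete a different subunit, or treat the temperature-sensitive single with about 1 µM concanamycin A alongside a DMSO control. A vph1 deletion helps distinguish a vacuolar requirement from one in the Golgi or endosomes.
5. Look at how the cells fail. Shift them for three to six hours, examine them and plate back at 25°C to separate arrest from death. Lysis rescued by 1 M sorbitol points to the cell wall, while a stronger version of the allele's usual phenotype suggests further loss of its function.

If the first three hold up, you can report a negative genetic interaction, stating the medium and temperature. If the double is equally impaired at 25°C, describe it as a general synthetic growth defect.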